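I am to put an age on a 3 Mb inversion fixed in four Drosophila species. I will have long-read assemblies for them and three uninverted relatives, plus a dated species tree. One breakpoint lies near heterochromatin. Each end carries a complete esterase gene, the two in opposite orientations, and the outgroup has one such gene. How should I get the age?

The paired genes offer an easy clock, but I would be timing one event by the product of what might be another. A clock runs from whatever started it. If something was copied first and rearranged later, the whole wait between the two gets added to my answer.

Here the clock starts when one esterase becomes two. Repair of staggered breaks could have copied and inverted at once. But an inversion breaking between older tandem copies would also leave one at each end, flipped, and I would make it millions of years too old. The outgroup can't decide, since duplication could have followed its departure. Nor can I appeal to parsimony, because breaks between duplicates are too common.

So I will date the inversion from its carriers, placing it between the common ancestor of the four and their split from the nearest noncarrier. Then I will align both ends with the uninverted arrangement. Shared intergenic DNA and truncated genes would favour staggered breaks, while adjacent esterases in a close noncarrier would strongly favour earlier duplication. I will calculate T = K/(2r) from corrected synonymous divergence, with r = 0.011 per site per million years. Unless T fits the bracket and the structure supports one event, I will report it only as an approximate maximum.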